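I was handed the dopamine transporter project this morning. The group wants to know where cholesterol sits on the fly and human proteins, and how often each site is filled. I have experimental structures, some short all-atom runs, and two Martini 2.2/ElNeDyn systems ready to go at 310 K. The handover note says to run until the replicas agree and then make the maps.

Would agreement convince me? It would tell me the runs are reproducible, but they could all reproduce the same mistake. The springs join backbone beads, so a ring that ought to lie against the core could roll out into the membrane. I'd be measuring binding to a reshaped groove while admiring a flat backbone RMSD.

So I need an inventory first. I'll note the aromatics and other large residues in and around each candidate site, including sites seen in relatives. After mapping the structures to beads, I'll measure each residue's distance x from its tip bead to a backbone bead in the core. A pilot of a few microseconds should show whether any turn outward and stay there.

Then comes the judgment that matters most. If a wanderer points inward in both the structures and the all-atom runs, I have grounds to hold it. If it wanders atomistically too, I leave it free, along with everything that stays put. I'd be less confident with only a homology model.

For the artificial ones, I'll add ½k(x − x₀)², with x₀ from the mapped structure. Keeping it internal leaves tilt and diffusion alone. My first k will be RT/σ², using the all-atom standard deviation, so roughly 1000 kJ/mol/nm² if σ is 0.05 nm. I may adjust that to get the orientation right, but never to get an occupancy I like.

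I'll restart from the inward pose and leave the term on from equilibration to the last production frame. Equivalent residues need consistent treatment in fly and human, or I could manufacture a species difference.

Afterward I'll check x against the reference, make sure remote sites have hardly changed, and present restrained and unrestrained occupancies together. The evidence for this problem is narrow, so I can't assume its size or direction here. If a groove keeps its shape and still attracts little cholesterol, I'll report that.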